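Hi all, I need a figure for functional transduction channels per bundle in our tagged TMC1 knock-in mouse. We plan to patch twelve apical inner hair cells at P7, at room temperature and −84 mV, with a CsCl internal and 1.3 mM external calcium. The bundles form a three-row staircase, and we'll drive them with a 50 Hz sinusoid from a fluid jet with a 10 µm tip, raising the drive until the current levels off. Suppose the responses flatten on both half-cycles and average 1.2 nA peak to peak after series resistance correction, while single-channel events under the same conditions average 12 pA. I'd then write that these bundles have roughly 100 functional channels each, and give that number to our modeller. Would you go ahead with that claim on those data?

Dividing 1.2 nA by 12 pA gives 100, so what matters is whether the first number represents all the channels and the second represents one. Incomplete recruitment would be my first concern with an inner hair cell staircase, but a fluid jet avoids the uneven contact of a stiff probe, and your responses flatten in both directions. That supports a swing from essentially all closed to nearly all open, making peak to peak the right measure.

A strong jet can also damage links or evoke reverse-polarity currents. Those currents mainly appear in very immature cells or after normal transduction is lost, though, and would add an inward response on the closing half-cycle. A large current with two flat plateaus argues against either being substantial.

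Your 1.3 mM calcium partly blocks the pore and drives adaptation. The block is present in both measurements, so it cancels, and saturating drive largely overcomes adaptation. Caesium permeates the channel as well as suppressing potassium currents, but it too is common to both, as are temperature and voltage. You have corrected for series resistance, which would otherwise selectively shrink the large current.

Could the tag alter conductance? It could, but you are measuring the unitary current under the same conditions rather than borrowing a wild-type value. Assuming reversal near zero, 12 pA is about 140 pS, which is plausible for this channel and gives no particular reason to suspect paired openings. And if I assume a typical 50 to 60 tip links for three rows, your count implies a sensible figure of about two channels per link.

Yes, I'd go ahead with good confidence. Write that apical inner hair cells in this knock-in average roughly 100 functional channels per bundle at P7, and give your modeller that number.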